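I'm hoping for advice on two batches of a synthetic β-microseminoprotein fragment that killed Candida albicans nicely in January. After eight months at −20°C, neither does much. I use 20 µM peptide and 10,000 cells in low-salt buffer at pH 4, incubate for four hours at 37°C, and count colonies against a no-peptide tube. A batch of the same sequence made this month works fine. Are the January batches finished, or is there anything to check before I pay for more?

Try them with EDTA before spending anything. Calcium blocks this peptide's activity, and any that is already bound travels with it into your buffer. Your new batch shows that the assay works but says nothing about that inhibition.

Keep your conditions and run four treatments in replicate: buffer, 20 µM EDTA, 20 µM peptide, and peptide premixed with EDTA at 20 µM each. Include the new batch as your benchmark. Work out 100 × (1 − treated colonies / control colonies), pairing plain peptide with buffer and the mixture with EDTA alone, which accounts for any chelator toxicity.

If a January batch now meets the benchmark, keep it and mark it as needing EDTA. Otherwise, try 40 µM EDTA with its own control. Replace it only after repeated failures in runs where the new batch kills and EDTA alone is harmless.

Calcium's role in storage losses is inferred, and recovery may be partial. You can test the explanation yourself, since 0.5 mM calcium chloride should cancel a rescue while 0.5 mM magnesium chloride should leave it intact.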